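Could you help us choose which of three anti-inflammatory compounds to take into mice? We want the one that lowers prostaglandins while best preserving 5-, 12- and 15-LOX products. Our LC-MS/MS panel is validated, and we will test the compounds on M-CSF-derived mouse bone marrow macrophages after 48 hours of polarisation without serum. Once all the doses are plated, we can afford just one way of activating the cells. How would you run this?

You can only see whether a compound spares a product if untreated cells make it well above the quantification limit. The usual trigger, 2.5 µM A23187 for 15 minutes, can be feeble in these macrophages, making selective and unselective compounds look alike. Activate them with sterile-filtered Staphylococcus aureus-conditioned medium, which generally gives stronger output across all four pathways.

1. Reserve one ready-made batch, so that potency differences cannot distort the ranking.
2. Pretreat with compound or solvent in 1.5 mL PBS plus 1 mM calcium chloride per well of a six-well plate.
3. Add 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. Include uninoculated broth controls and a stimulus blank without cells.
4. Quench supernatants in 3 mL ice-cold methanol with deuterated standards. After more than 2 hours at −20 °C, spin, acidify and extract on C18.

This advice rests on little evidence, and experience elsewhere varies. Check that your compound-free wells stay viable and exceed broth controls, per unit protein, in every pathway. Otherwise, adjust stimulus dose and time before ranking anything.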